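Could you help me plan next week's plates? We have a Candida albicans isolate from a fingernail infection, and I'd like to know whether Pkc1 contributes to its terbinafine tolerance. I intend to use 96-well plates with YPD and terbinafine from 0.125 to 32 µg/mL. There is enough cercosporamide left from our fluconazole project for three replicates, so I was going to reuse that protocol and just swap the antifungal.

Swapping fluconazole for terbinafine means you should also swap your inhibitor to staurosporine. Although both antifungals target ergosterol synthesis, cercosporamide can conceal Pkc1's contribution with terbinafine and reportedly lets hypersensitive mutants withstand it. All three replicates could agree on a false negative.

Start with staurosporine alone, doubling from roughly 5 to 1,000 ng/mL. Pick the top dose at which your isolate keeps about 90% of its growth. For orientation, 37.5 ng/mL has precedent with terbinafine.

Next, run your gradient with and without that dose, extending it downward if no concentration allows more than half of normal growth. Incubate for 48 hours at 30°C. Express blank-subtracted OD600 relative to each arm's terbinafine-free wells, and ask whether staurosporine lowers the concentration needed for 80% inhibition.

If it does, Pkc1 is a likely contributor, pending genetics, as staurosporine is unselective. If it doesn't, verify activity with micafungin and test for rescue of a hypersensitive strain on terbinafine. The cercosporamide problem hasn't been widely examined, so your leftovers could supply a useful comparison row.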